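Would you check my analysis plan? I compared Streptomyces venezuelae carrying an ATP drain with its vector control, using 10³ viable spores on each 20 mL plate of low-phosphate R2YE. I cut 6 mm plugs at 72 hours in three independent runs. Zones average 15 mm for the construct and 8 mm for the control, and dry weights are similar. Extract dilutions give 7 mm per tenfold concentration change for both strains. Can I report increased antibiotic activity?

Yes, go ahead with the ordinary analysis. These comparisons can mislead when plates receive around 10⁵ spores or more, because crowding probably starves the control into production and hides the construct's effect. Findings on that vary between labs, so it is worth checking one's own control. Yours was plated at 10³ spores and barely clears beyond the plug, so that masking is absent and there is no reason to replate.

Calculate the difference in diameter within each run, then take the mean and its confidence interval, treating runs as the replicates. Convert the difference with ratio = 10^(Δd/b). Your Δd is 7 mm and your slope b is 7 mm, giving roughly tenfold greater activity. Convert the interval's endpoints the same way, and make sure both diameters fall within your calibration range.

The similar dry weights argue against extra mycelium as the explanation. Report the inoculum, medium and sampling time, and state that reading the result as a concentration ratio assumes similar active compounds in both strains.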